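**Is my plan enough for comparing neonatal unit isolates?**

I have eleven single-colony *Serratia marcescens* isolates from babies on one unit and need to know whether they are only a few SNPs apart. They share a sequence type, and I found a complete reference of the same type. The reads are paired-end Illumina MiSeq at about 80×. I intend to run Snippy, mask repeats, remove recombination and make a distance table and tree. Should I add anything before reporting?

Your plan is sound as it stands.

Extra work is needed when nanopore reads go through Clair3 with `--haploid_precise`. That combination can tag real SNPs as heterozygous and silently discard them. Taking all heterozygous calls makes matters worse, and recounting the surviving sites misses SNPs absent from every carrier's output, so people in that position should pool candidates from a second caller.

You have MiSeq reads and are using Snippy, which calls with FreeBayes. Clair3 never touches your data, so there is nothing it could have dropped. Carry on in the normal way.

1. Check read quality, trim adapters and screen for contamination.
2. Run Snippy on each isolate against your reference. Ordinary short-read filters, such as a minimum depth of 10 and an allele fraction of 0.9, are appropriate.
3. Combine the results with `snippy-core`, supplying your repeat coordinates through `--mask`. Long reads can justify keeping repeats, but short reads often cannot be assigned to the right copy.
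4. Look at how much of the reference each isolate covers. One poor sample can shrink the core genome for all of them, so resequence or exclude any outlier.
5. Clean the whole-genome alignment with `snippy-clean_full_aln` and give it to Gubbins. Use the full alignment, because Gubbins needs the spacing between SNPs.
6. Extract the remaining variable sites with `snp-sites -c`, calculate distances with `snp-dists`, and build a tree with IQ-TREE, accounting for the omitted constant sites.
7. Interpret the distances alongside sampling dates and cot locations. Near-identical isolates are consistent with transmission or a common source, but they do not show who infected whom.

In the report, state the reference, software versions, filters and fraction of the genome compared, and describe poorly supported branches as uncertain.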